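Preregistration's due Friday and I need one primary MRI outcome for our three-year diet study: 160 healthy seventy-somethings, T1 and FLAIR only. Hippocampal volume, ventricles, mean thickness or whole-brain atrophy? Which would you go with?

I'd go with whole-brain atrophy, expressed as annualised percentage volume change. It is measured precisely by registering each person's scans directly, and it suits an intervention whose effects are probably diffuse. Healthy people in their seventies lose roughly 0.5% a year, so three years gives change well above measurement error.

Hippocampal volume is better if your hypothesis is specifically about memory or Alzheimer's risk. It declines faster, around 1% a year, but is noisier. Ventricular expansion is very reliably measured and would be my runner-up, especially if you expect variable image quality, though it is skewed and only indirectly reflects tissue loss. I'd choose mean thickness only for a specifically cortical hypothesis, since it is sensitive to motion and scanner drift. List these as secondary outcomes with Holm correction, alongside FLAIR white matter hyperintensity volume to cover a vascular mechanism.

Assuming two randomised arms, you could write: "The primary outcome is annualised percentage brain volume change from baseline to 36 months, measured on T1 images with FSL SIENA. Arms will be compared by intention to treat using linear regression, adjusting for age, sex, baseline normalised brain volume and stratification factors, with two-sided alpha of 0.05." Also specify the software version, blinded quality control criteria and multiple imputation for missing follow-ups.

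Be realistic about power. With 20% attrition you'll have 64 per arm, giving 80% power for a difference of 0.5 SD. If the SD of annual loss is 0.3 to 0.4 percentage points, that means slowing atrophy by 30 to 40%, which is ambitious for a diet. State that detectable effect so a null result is read fairly.

Keep the scanner, coil, sequence and time of day constant, and standardise food and fluids before scanning. Hydration can shift brain volume by several tenths of a percent, and your diets could affect it differently.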